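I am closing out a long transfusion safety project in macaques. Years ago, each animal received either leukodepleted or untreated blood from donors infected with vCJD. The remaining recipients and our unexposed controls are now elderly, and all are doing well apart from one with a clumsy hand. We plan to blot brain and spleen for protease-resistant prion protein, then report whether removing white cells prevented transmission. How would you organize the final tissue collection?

Fix cervical, thoracic and lumbar spinal cord from every macaque, healthy or not, and immunostain it for prion protein alongside your aged controls. Transfusion can produce spinal disease that leaves brain and spleen blots negative, so leukodepletion could appear protective merely by changing the presentation. Primate evidence is limited, and your sections will provide a direct check.

Count specific deposits as infection. If the clumsy hand remains unexplained, list that animal as suspected even with negative staining, since transmissible disease can lack detectable abnormal protein. Report protection with and without suspected cases.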